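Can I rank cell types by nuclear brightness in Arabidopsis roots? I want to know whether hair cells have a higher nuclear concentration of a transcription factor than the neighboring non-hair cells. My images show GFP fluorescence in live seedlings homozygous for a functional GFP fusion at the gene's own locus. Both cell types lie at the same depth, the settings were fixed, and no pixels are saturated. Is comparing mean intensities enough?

Most people would outline the nuclei, subtract background and compare the means, and that is the right approach for your images.

Brightness needs further confirmation when it comes from antibody staining. An antibody can identify the correct cells yet misorder their protein levels, possibly because fixation or binding partners conceal its epitope more in one cell type. In that setting you would check the order with an independent antibody.

Your signal comes directly from GFP fused to the endogenous protein in living tissue. Nothing has to reach or bind an epitope, so that source of bias is absent. The fluorescence also belongs to the protein you care about, which would not be true of a reporter driven by a separate promoter.

Go ahead and measure mean GFP intensity per nucleus, subtracting background estimated from untagged roots imaged the same way. Identify cell types by position and compare them at matching distances from the tip. Calculate a hair to non-hair ratio for each seedling, then report the estimate and its confidence interval with seedlings as replicates.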